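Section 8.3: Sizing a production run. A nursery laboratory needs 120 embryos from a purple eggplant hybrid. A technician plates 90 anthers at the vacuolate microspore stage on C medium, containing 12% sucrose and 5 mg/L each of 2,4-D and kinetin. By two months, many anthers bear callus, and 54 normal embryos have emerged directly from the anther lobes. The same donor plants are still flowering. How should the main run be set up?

When a genotype gives only callus on C medium, extra anthers are unlikely to help, and half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside should be tried first. This hybrid, however, already makes normal embryos on C at a useful rate. The accompanying callus is no reason to switch.

Keep the medium and staging unchanged, and scale up. The yield is 54/90, or 0.6 embryos per anther, so the run requires 120/0.6 = 200 anthers. Check the resulting plants by flow cytometry and donor-heterozygous markers as usual.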